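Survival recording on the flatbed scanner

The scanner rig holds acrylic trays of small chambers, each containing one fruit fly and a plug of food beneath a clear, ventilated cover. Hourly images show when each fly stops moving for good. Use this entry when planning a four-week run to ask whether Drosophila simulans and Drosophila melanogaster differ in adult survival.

Most users would begin by swapping trays weekly to minimize interruptions. In film-sealed 96-well plates, however, that interval gives Oregon-R and Canton-S males lower four-week survival than swaps every 2–3 days, and more spacious wells bring no improvement. Our trays need their own test, because a similar effect could pass for a species difference.

1. Start with a clean tray, food and cover every 2–3 days. Renew all three, since nobody has pinned down which matters in plates.
2. Swap trays for both species together, so that handling cannot explain a difference.
3. To test weekly swaps, give every strain and sex a minimum of two trays on each interval for four weeks. Compare deaths on the same days. Include every stock, because tolerance in one does not guarantee it in another.
4. Allow weekly swaps for four-week runs only if all groups survive similarly well on both intervals, with few deaths. The least tolerant group determines the routine.
5. Until that result is on file, reserve the rig for three evenly spaced tray swaps a week.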